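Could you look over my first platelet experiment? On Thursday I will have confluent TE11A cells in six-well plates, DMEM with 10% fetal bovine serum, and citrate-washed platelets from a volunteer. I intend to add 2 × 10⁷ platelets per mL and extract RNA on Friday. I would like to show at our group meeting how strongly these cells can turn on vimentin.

Your signal arises as platelets stimulate the monolayer overnight, and its size depends on the medium. Regular DMEM will give some vimentin mRNA induction, but TE11A cells give more with 2 mM EGTA, roughly matching the calcium present. Don't be generous, because anything over 3 mM all but wipes it out. If you change lines later, compare calcium-matched EGTA with none before dismissing them. On Thursday, refresh the medium, add 2 mM EGTA, and add platelets right away, keeping some EGTA wells platelet-free. Rinse and extract 18–20 hours later.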